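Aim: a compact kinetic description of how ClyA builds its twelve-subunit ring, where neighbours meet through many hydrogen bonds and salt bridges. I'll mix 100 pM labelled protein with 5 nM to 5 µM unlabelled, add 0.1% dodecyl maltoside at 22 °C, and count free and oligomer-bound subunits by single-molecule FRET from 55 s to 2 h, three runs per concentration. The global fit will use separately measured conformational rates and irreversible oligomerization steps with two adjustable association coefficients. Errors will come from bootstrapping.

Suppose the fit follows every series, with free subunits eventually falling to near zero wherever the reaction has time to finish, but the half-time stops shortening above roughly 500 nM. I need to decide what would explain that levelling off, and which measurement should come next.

Association speeds up with concentration, whereas the detergent-triggered conversion of monomer to protomer is unimolecular. Once association outruns conversion, extra protein cannot shorten the half-time. The question is whether anything else in the mixture could imitate that limit.

Dodecyl maltoside, besides triggering conversion, could loosen subunit contacts and make assembly reversible. To distort the fit, dissociation would have to compete with growth during the experiment, which should leave a persistent free population, particularly at lower concentrations. Instead, free subunits approach zero wherever the reaction finishes, and one irreversible model follows every series. Together with the extensive interfaces, this makes appreciable dissociation unlikely. Fleeting early contacts would simply be absorbed into the effective association coefficients.

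The detergent also provides a finite supply of micelles. At 0.1%, or about 2 mM, there are roughly 15 µM micelles. That is a thirtyfold excess at 500 nM protein, so depletion cannot explain the onset of the plateau, although it might matter slightly at 5 µM. Vessel walls could remove protein, but such losses would be greatest at the lowest concentrations and are suppressed by detergent and unlabelled protein, which is the wrong pattern for this effect.

The levelling off is best explained by monomer-to-protomer conversion becoming rate-limiting above roughly 500 nM, and the irreversible model is an adequate compact description. Its success with independently fixed conformational rates already supports that reading. The next measurement should follow conversion directly under plateau conditions, for example by circular dichroism at 5 µM in the same detergent at 22 °C, with mixing fast enough to cover the first 55 s. Protomer formation should occur on the timescale of the limiting assembly half-time, with incorporation into oligomers following closely behind.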